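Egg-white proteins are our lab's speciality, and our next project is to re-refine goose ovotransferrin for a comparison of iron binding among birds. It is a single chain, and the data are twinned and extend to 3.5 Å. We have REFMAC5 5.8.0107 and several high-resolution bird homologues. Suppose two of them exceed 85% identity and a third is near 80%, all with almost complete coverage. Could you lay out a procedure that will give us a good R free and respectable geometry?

Begin by switching riding hydrogens off. It is tempting to keep them, as they add no refined parameters, but in REFMAC5 they usually raise R free by about half a percentage point for single-chain proteins worse than 3 Å. They help slightly in a small minority of structures, which cannot currently be picked out in advance, so omission is the right default.

1. Put `MAKE HYDROGEN NO` and `TWIN` in each run. Leave the X-ray weight automatic, because a hand-tuned value usually ends with a slightly higher R free.

2. Shortlist the two homologues above 85% identity. The third meets the minimum of 75% coverage and identity, but references in the 75–85% identity range usually do worse than jelly-body restraints alone.

3. Add the global and local r.m.s.d. to your model for each shortlisted homologue, and start with the one that has the lower total.

4. Generate its restraints in ProSMART using `-restrain_all -side -sigmatype 0`.

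5. Refine for 40 cycles with those restraints, setting `EXTERNAL WEIGHT SCALE 10`, `EXTERNAL WEIGHT GMWT 0.02` and `EXTERNAL DMAX 4.2`.

6. Start a new job from the resulting coordinates. Remove the external restraints and run 20 jelly-body cycles with `RIDG DIST SIGM 0.01`. Resist merging the two jobs, since running them consecutively gives the lowest R free more often than using both restraint types at once or just one.

7. Compare the result with other homologue sets, hydrogen-bond restraints and jelly-body restraints alone, which LORESTR will do for you. This step matters because no single protocol wins for most structures.

Any cost of omitting hydrogens in clashes or geometry is unsettled, and the candidate with the best R free often lacks the best geometry in any case. Rank the candidates by Q-score, which combines R free with MolProbity percentile, and use the one with the lowest score for your iron-binding comparison.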